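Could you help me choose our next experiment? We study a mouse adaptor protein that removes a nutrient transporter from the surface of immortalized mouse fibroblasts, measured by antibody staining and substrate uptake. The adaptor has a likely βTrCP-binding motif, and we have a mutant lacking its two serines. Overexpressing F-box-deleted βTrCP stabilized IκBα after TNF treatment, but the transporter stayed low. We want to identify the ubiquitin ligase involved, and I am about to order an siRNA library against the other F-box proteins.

Knock out both βTrCP paralogs and restore each separately before buying that library. The F-box-deleted protein can miss a βTrCP-dependent target at every dose you try. Your IκBα control validates it only for IκBα. Evidence for such misses is thin and comes from human cells, so let the following steps settle your case.

1. For every line and treatment, divide the readout without adaptor by the readout with adaptor. A ratio of one means no activity. Matched baselines matter because the construct can shift the readout itself.

2. Test MLN4924 and dominant-negative Cullin1. Rescue by both implicates an SCF ligase.

3. Disrupt βTrCP1 and βTrCP2 together with CRISPR, since they overlap and knockdown may leave enough to work. Sequence every allele, subcloning mixed PCR products. Complete βTrCP2 loss may impair growth. If early cuts yield no clones, target the WD40 repeats, accepting possible residual activity.

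4. Stably restore each paralog on its own to exclude clonal and off-target effects. They may not be interchangeable: HIV-1 Vpu relies mainly on βTrCP2. The decisive result is a ratio that falls toward one in the knockout and recovers with add-back, possibly above the parental value.

5. Compare your serine mutant with the wild-type adaptor in every line. Their difference should disappear in the knockout and return with add-back. Activity that both retain suggests an additional, ligase-independent route. A lasting gap may mean that the mutation also disrupts binding to another partner.

6. Include a known dependent target and an insensitive membrane protein, and titrate the transporter, since abundance can change apparent dependence. Measure total protein alongside staining and uptake, because protein can recover without function.

Order the library if downregulation persists in a verified double knockout in which the known target is rescued. If βTrCP proves necessary, direct ubiquitination of the transporter will still need its own test.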